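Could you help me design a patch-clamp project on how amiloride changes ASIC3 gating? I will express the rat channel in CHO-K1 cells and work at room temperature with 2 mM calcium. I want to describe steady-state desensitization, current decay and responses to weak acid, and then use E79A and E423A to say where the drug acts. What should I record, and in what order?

Begin with voltage. Gating effects are commonly assigned to an extracellular site and expected to survive depolarization. Yet the acidic shift in steady-state desensitization with 1 mM amiloride, roughly 0.4–0.7 pH units at −70 mV, is only about 0.1 at +50 mV with internal sodium.

1. Choose one pipette solution for both voltages, since it is unresolved whether replacing potassium with sodium contributes to that loss. Hold calcium at 2 mM, because more calcium reduces the shift.

2. At −70 and +50 mV, condition for 20 seconds near pH 6.9, with and without 1 mM amiloride. Test at pH 6 without drug, and normalize to steps from pH 8. You should see similar control desensitization at both voltages and protection at −70 mV.

3. Try longer conditioning too, because amiloride slows the onset of steady-state desensitization.

4. Compare each remaining effect across voltage. Expect no change in the slowing of open-state desensitization or in potentiation at pH 7 relative to pH 6. Measure recovery and onset if you need them, as their voltage dependence is unknown.

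5. Examine the mutants without drug first. E79A and E423A abolish the shift, but their baseline midpoints are about half to one unit more alkaline, so they cannot separate lost binding from altered gating.

6. Add the pore mutant G445C, coexpressed 10:1 with wild type. It keeps the baseline midpoint while weakening block and nearly removing the shift, as positive voltage does. The shift thus probably depends on the pore, whether amiloride binds there or at a coupled site. G445C may disturb gating too, since it barely works alone and the mixed channels also lose the slowing.

If protection persists at +50 mV, compare internal sodium with potassium before invoking the pore. If it fades, report the shift at your working voltage, and don't claim an extracellular site from the mutants alone.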